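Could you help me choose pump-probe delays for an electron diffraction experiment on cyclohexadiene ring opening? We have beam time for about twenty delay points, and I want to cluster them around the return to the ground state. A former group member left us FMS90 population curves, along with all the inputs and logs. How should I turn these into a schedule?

Check omax in those inputs before reading any times off the curves, or you could concentrate your measurements too late. FMS90 accepts a child function only if its absolute overlap with its parent exceeds omax at spawning, and its overlaps with existing functions fall below omax after back-propagation. A seemingly generous 0.9 can thus delay decay, as can 0.1. Conserved norm will give you no warning.

If the value lies outside 0.4–0.6, rerun at 0.5. Also plot couplings from a few low-threshold pilots and make sure csthresh catches each peak as it starts, since this can affect your timing even more. Keep poptospawn no higher than 0.01 and use the standard widths.

The omax range has been tested on few systems, so repeat matching initial conditions at both ends. Should they disagree, count successful spawns and see which overlap condition blocks the others.

Then cluster your delays where the checked curve falls. Reserve some for baseline and late times, because even a stable simulation can miss the true timescale.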